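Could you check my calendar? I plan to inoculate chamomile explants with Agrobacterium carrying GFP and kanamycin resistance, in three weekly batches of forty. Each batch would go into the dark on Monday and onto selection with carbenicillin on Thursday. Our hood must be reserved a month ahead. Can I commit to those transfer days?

Your calendar ends every co-culture after a customary interval, which is risky when a tissue responds more slowly than those the custom was built on. Capable material then gets counted as a failure. Impatiens walleriana bud clusters are such a case: two or three days yields little or nothing, so they need six or seven, on nearly dry filter paper to hold back the bacteria.

That problem requires a tissue whose needs outlast the interval. You are using chamomile, which does best at about three days, and Monday to Thursday provides exactly that. Reserve the hood for three Mondays and three Thursdays, and move each batch to selection as planned.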